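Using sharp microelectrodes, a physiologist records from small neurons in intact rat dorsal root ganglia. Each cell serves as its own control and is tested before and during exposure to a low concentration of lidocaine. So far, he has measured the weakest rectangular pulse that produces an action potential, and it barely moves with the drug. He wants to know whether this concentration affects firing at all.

**Why is his measurement insufficient?**

A sudden pulse can reach threshold before sodium channels inactivate, so a partly blocked cell may still manage one spike. Slow input and repeated firing require channels to stay available, and he has tested neither.

**What should he record in each condition?**

Holding at −60 mV, he should apply ramps of a fixed 1 s duration, raising the peak by 10 pA until firing is reliable or he reaches a preset ceiling. He can try 1 nA, but that value comes from cultured mouse cells, so he must check that most of his untreated neurons fire below it. He should also find rheobase with 1 s steps, count spikes at each whole multiple up to four, and repeat everything after washout.

**How should he treat a cell that stops answering ramps?**

If it still spikes to a step, he should count it as a nonresponder with ramp rheobase above the ceiling. Excluding it would understate the drug's effect. Ramp rheobase and response rate are his main outcomes, and paired response rates call for McNemar's exact test.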